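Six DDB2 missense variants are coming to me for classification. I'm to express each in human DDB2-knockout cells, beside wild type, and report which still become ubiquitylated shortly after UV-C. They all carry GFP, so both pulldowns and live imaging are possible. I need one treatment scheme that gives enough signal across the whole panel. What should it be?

I'll be scoring the absence of a triggered response, so anything I add to boost the signal mustn't weaken that response. Stopping clearance ahead of time might, because a reusable label stuck on uncleared proteins is unavailable for new ones.

If ubiquitin were stuck that way before irradiation, even wild type could look poor, and I might call working variants defective. Imaging wouldn't rescue the call, since DDB2 can accumulate at lesions with little ubiquitin attached.

That argues against routine pretreatment with either MG132 or a p97 inhibitor. Both can strongly suppress UV-induced ubiquitylation, probably by emptying the free pool. I'll run the panel without them, using 30 J/m², denaturing lysis and nuclease, after locating the wild-type peak around 15 minutes. Every variant gets an unirradiated control, and every smear gets divided by recovered DDB2.

Labs don't all find this suppression, so I'll check it once in wild type, comparing an hour of 10 µM NMS-873 with vehicle and blotting XPC as well. No inhibitor schedule goes into the panel unless it first beats vehicle there.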